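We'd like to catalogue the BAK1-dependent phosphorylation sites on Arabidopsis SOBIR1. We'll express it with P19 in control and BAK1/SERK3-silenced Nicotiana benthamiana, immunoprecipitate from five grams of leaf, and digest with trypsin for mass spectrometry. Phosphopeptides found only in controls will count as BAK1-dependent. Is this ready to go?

Not quite, because your comparison assumes that taking a component away changes just one thing. Components often have several duties, and losing them together inflates the one you care about. A polymerase loop can look essential merely because deleting it also removes a hinge residue that grips DNA.

Your extra casualty is the receptor. With less SOBIR1 in the digest, even unaffected sites could drop below detection and enter your catalogue.

BAK1 silencing does reduce SOBIR1 protein, despite kinase-dead SOBIR1 accumulating more than the active form. Add unsilenced plants co-expressing wild-type BAK1 or the untagged dominant negatives D416N and C408Y. Harvest at about 40 hours, adjust inocula if receptor levels differ, and normalise each phosphopeptide to recovered SOBIR1 before calling it dependent.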